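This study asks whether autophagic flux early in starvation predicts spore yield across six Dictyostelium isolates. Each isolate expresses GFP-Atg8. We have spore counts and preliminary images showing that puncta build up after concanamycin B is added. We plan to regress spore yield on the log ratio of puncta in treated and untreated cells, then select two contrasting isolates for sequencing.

Before fitting the regression, we will calibrate exposure, because drug-induced nonautophagic puncta could distort both slope and selection. Each isolate and its atg1 knockout, carrying the same reporter, will receive drug or vehicle for 30, 60, 90 and 120 minutes under starvation. Reproducible accumulation in the parents, with lysosomes demonstrably impaired, will define the minimum. The first drug-versus-vehicle difference in a knockout will define the maximum, even if inhibition remains partial. We will verify one intermediate time that suits all isolates, or change the dose or inhibitor if none does.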